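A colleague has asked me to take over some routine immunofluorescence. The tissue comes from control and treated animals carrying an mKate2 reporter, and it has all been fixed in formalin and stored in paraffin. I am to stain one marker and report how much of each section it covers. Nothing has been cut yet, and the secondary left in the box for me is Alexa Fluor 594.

What is already fluorescent in these blocks? My instinct says that processing destroyed the protein, but that is unsafe with mKate2. It can come through to the rehydrated slide still visible under Texas Red filters, without retrieval or immunostaining. Every bright reporter pixel outside my stain would add false area, so I will consider that channel taken.

My first slides will be a reporter-positive and a reporter-negative section, matched for treatment and handling, dewaxed and given only DAPI. Viewing all channels at equal settings will tell me whether the expected cells stand out from autofluorescence. I have no figure for how much signal is retained, and weak expression, lengthy fixation or decalcification might leave little.

Then I will move the marker to Alexa Fluor 647, or to 488 if green background permits. The negative tissue will serve for testing stain specificity. I will derive the cutoff from the controls and start measuring only once the unstained reporter section gives virtually no positive area in my chosen channel.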